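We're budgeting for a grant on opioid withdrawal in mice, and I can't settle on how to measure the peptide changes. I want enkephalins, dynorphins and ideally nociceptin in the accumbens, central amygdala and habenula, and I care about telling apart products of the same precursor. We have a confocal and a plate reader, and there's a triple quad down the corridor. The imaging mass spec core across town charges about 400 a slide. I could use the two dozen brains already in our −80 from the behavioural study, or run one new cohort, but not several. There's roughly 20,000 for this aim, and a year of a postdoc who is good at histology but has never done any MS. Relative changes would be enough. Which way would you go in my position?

I'd use targeted LC-MS/MS on the triple quad, with tissue punches from one new cohort. It separates products of the same precursor that antibodies often confuse, and is likelier than imaging to detect nociceptin.

- Develop the assay on the banked brains for three or four months, with paid help from the instrument's operator. Post-mortem cleavage turns longer dynorphins into shorter ones and Leu-enkephalin, so collection history matters.
- Start with both enkephalins, the two extended Met-enkephalins, dynorphin A 1-8 and 1-17, dynorphin B, alpha-neoendorphin and nociceptin. Add labelled standards at extraction, use low-binding tubes and monitor methionine oxidation.
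- Then run 10 to 12 mice per group. Freezing only pauses peptidases, so try to borrow a heat stabilizer and start heating each brain at 95 °C within a minute of decapitation, then freeze. Otherwise, freeze within a fixed minute or two and drop the still frozen punches into hot 0.25% acetic acid.
- Have your postdoc punch bilaterally from 300 µm cryosections. Pilot the habenula and central amygdala first, since pooling would increase animal numbers.

I'd allow roughly 6,000 for standards, 6,000 for instrument time and help, 4,000 for animals and 4,000 for consumables and contingency.

If the banked brains cover the right groups and were frozen quickly and identically, develop on spare tissue. Skip the new cohort only if your targets are measurable and fragment to parent ratios, such as dynorphin A 2-8 to 1-8, are low and consistent. Imaging is better if location within a nucleus becomes the question. For targets below detection, fall back on an immunoassay after HPLC fractionation.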